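Anyone feeding fluorescent dextran to fly cells would assume that equal brightness means equal uptake. Yet I read that dextran starts leaving within minutes, so a drug slowing both entry and exit can appear to do nothing.

Similarly, a metabolite that reproduces a drug's effect can fall inside treated cells, possibly through export, and be passed over. In both cases, what remains gets mistaken for what was supplied.

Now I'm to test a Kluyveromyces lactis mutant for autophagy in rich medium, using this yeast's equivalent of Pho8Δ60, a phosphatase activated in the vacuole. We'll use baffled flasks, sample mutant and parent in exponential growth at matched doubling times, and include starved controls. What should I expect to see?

I too will be measuring what remains, which understates supply whenever losses are fast. Activated enzyme is my dextran or metabolite, though growth would dilute it without any export. In Saccharomyces, that is probably why an active mutant can match wild type in YPD despite equal growth and a good starvation response. I suspect a similar false negative here.

I can't pulse this reporter like dextran, so I'll stop division before accepting a null. Saccharomyces takes 200 mM hydroxyurea for four to eight hours, which lets signal build without inhibiting TORC1. For my species I'll titrate the dose, confirm arrest and continued TORC1 activity, then sample at both times. Real induction should lift the mutant alone.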